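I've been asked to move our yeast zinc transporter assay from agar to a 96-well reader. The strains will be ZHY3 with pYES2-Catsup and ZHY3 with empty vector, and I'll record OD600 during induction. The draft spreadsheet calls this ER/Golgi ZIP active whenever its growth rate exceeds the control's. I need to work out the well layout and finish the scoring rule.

The spreadsheet's rule could throw out a working protein. On agar, induced Catsup slows this host because zinc released from organelles builds up in the cytosol, even with uptake impaired. The chelator TPEN restores growth and extra zinc worsens it, so those are the responses my layout must capture.

I'll give both strains replicate wells of galactose/raffinose medium with nothing added, 20 µM TPEN or 3 mM ZnCl₂, plus uninduced dextrose wells. All will start at the same density and run at 30 °C. These doses work in plates, so I'll bracket them to check that they suit liquid culture.

My main score will be Catsup's growth rate with TPEN minus its rate in plain induction medium. A Catsup-to-vector ratio alone won't do, because it also rises when TPEN merely inhibits the vector strain. For zinc, I'll ask whether Catsup loses a larger fraction of its growth rate than the control does.

I'll rewrite the rule so that a positive rescue score plus selective zinc sensitivity reads as consistent with transport into the cytosol.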